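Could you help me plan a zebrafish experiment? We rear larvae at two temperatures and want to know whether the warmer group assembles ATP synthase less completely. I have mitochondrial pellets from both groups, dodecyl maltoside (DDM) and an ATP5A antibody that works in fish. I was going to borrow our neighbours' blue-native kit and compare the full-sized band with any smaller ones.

Make high-resolution clear-native PAGE your main assay. The kit's Coomassie G-250 can release F1 from Fo, imitating incomplete assembly, and swapping detergents cannot rule this out. Support for the effect is qualitative, and it need not be equal in your two groups.

Titrate DDM for larvae, starting from 1–2.5 g per gram of protein, then hold the ratio constant. Supplement cleared extracts with glycerol and Ponceau S, leaving Coomassie out entirely. Separate 5–10 µg on a 3–12% gel at 4°C without losing the front. Fill the cathode chamber with 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, and the anode chamber with 50 mM bis-tris-HCl, both at about pH 7.0.

For a rough assembled fraction, divide the holoenzyme band by the lane's entire ATP5A signal. Use the mammalian sizes as guides, about 610 kDa for holoenzyme and 390 kDa for F1. Healthy larvae at your standard temperature should show hardly any F1. Try one extract with the kit too, and suspect any F1 found only there.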